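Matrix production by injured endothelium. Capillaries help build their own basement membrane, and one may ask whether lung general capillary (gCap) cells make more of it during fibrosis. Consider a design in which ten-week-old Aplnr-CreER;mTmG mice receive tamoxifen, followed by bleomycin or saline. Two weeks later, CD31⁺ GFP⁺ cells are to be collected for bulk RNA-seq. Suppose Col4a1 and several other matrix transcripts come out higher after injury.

The customary reading is to confirm that Gpihbp1 and Npr3 are abundant and then attribute the rise to gCap cells. That check cannot establish purity, because labeled venous cells express both genes. In young mouse lung, about 96% of the cells labeled by Aplnr-CreER in sections lie in capillaries, and about 4% lie in veins and arteries, including large ones. A strong response in this minority can shift a bulk measurement.

Since the question concerns one cell type, the decisive step is to locate the signal. Hybridize for Col4a1 in reporter sections matched for age and treatment. Identify veins and arteries by anatomy together with Slc6a2 and αSMA staining, and score their GFP⁺ cells separately from those in capillaries.

To refine the sort, the first thing to try is additional CD157⁻ and Kit-high gating. Validate both purity and yield, since a Kit-high gate may discard activated gCap cells.

Report the original sort as gCap-enriched Aplnr-lineage endothelium, and describe as gCap responses those matrix genes that also rise in labeled capillary cells.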